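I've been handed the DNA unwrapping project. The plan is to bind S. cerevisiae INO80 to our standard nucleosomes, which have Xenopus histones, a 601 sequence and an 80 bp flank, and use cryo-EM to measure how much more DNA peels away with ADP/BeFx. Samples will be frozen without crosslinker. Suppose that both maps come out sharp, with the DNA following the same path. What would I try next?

I could work through other analogs, but every attempt would share one inherited choice, a substrate from a different organism than the enzyme. If a substitute partner keeps an enzyme mostly at rest, changing the trigger may achieve little. That is probably how such mismatches conceal movements.

Here I'd be asking a yeast remodeler to respond on frog histones. It slides those about 45-fold more slowly than its own, and the extra unwrapping with ADP/BeFx doesn't appear on them. I would be underestimating the response, and might abandon a real effect. Checking flank-length dependence would falsely reassure me, as it survives the mismatch.

So histone species is the variable to change, ideally before the first grids. I'll use yeast H2A, H2B and H3. Xenopus H4 can stay, since it shifts rates by twofold or less. Keeping the DNA unchanged, I'll confirm faster sliding at 10°C with 40 nM enzyme and 10 nM nucleosomes. Then I'll repeat both conditions with the same analog, and see whether extra unwrapping accompanies closure of the ATPase lobes.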